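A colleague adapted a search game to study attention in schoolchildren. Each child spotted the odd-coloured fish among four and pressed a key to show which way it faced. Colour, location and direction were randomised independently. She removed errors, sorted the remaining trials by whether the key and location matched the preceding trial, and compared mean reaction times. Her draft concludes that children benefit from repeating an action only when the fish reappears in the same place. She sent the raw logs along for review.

A reaction time carries the influence of several earlier responses, and their spatial reach need not be the same. The latest may help only at its own location while older ones help elsewhere. The draft's conclusion therefore goes beyond its analysis.

Return to the unfiltered logs and code lags k = 1 to 8 before dropping errors. Give response match R_k and colour match C_k values of +0.5 for repeats and −0.5 for changes. Record as P_k whether the current target's place then contained a target, a distractor or nothing, and as d_k the separation between targets.

Fit one mixed regression containing R_k, P_k, their interaction and C_k at every lag, with effects varying by child. Graph the switch-minus-repeat benefit and its confidence interval against lag for each position category.

The decisive check concerns different locations. Choose an older window before looking, then test the benefit at lag one, the window's average and the difference between them. The word "only" can stay if both estimates rule out a meaningful benefit. A wide interval around zero leaves the matter unresolved.

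Next, exchange the response terms for H = Σ R_k × λ^(k−1) × g(d_k), with memory retention λ between zero and one. Try g = 1 throughout, g = 1 at zero distance and 0 elsewhere, and g = exp(−d/σ). The third allows a benefit that fades with distance, which neither extreme can describe. Obtain maximum-likelihood parameters for each child and compare AIC.

Finally, score predictions on blocks withheld from fitting, and draw predicted lag profiles over the observed ones. The best-ranked model can still misjudge when transfer occurs.

The original conclusion may survive, since evidence for delayed transfer is sparse and may not extend to children. If transfer does appear, report its size without claiming a mechanism, which these fits cannot settle.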